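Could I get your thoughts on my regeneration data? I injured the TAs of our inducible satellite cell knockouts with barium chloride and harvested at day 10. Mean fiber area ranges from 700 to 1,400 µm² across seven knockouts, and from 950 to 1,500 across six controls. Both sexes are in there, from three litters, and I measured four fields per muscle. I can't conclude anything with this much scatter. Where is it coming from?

My first suspect is pooling sexes, since males have larger fibers, followed by sampling. Barium chloride injures unevenly, and four fields can catch very different mixtures of spared and regenerating fibers. Similar scatter in controls argues against variable deletion as the main source.

Replot by sex and litter first. Then scan whole laminin-stained midbelly sections and measure only centrally nucleated fibers, blinded, with a minimum injured area applied to both groups. Use minimum Feret diameter, which tolerates oblique cutting. If individual animals change rank substantially, sampling or sectioning was contributing.

Analyze one value per mouse, with sex as a factor. If the spread persists, use it to size the next cohort, and distribute the injection along the TA. If it tightens and the genotypes look alike, blot freshly isolated satellite cells from uninjured knockouts and controls, since a stable protein may outlast deletion in quiescent cells and mask an effect.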